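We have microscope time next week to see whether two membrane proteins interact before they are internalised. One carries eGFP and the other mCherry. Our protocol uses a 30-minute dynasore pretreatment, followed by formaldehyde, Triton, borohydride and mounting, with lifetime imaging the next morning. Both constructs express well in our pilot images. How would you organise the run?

Begin with blanks, because dynasore is fluorescent and may survive that whole protocol. Mount drug and vehicle versions of bare glass, untransfected cells and eGFP-only cells. Next morning, examine both colours before subtracting background. Drug in the mountant can cut the apparent lifetime by about two thirds, imitating FRET, although how widely this happens is uncertain.

If the blanks fail, use dominant-negative dynamin. A treated donor reference will not rescue you, since the drug's photon fraction depends on cell brightness. Record acceptor anisotropy too, and distrust shortened lifetimes accompanied by raised anisotropy.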